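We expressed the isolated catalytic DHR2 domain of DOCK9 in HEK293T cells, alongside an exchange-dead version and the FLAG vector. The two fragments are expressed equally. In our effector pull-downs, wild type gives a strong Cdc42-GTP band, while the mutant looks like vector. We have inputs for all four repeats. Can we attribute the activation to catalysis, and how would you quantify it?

Yes, the ordinary interpretation fits. A dead fragment can mislead when it competes for an inhibitor of the cell's own enzymes. That concern arises with Dbl-family exchange factors, whose DH domains bind inhibitory myosin II: even a dead DH domain can raise Cdc42-GTP, apparently by displacing endogenous factors. Reports of that effect are mixed, so anyone using a DH construct should check it against tag alone.

Your fragment is a DHR2 domain. DOCK proteins are a structurally unrelated family with no DH domain, so you can proceed normally.

1. Quantify unsaturated bands and subtract local background.
2. Divide each pull-down signal by its total Cdc42 input.
3. Divide that value by the vector value from the same repeat.
4. Plot all four repeats, and compare wild type with mutant using log-transformed ratios paired by experiment.
5. Show the FLAG blot to document equal expression.

If the numbers confirm that only wild type rises, report that activation requires the domain's exchange activity. You do not need myosin experiments for this claim.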